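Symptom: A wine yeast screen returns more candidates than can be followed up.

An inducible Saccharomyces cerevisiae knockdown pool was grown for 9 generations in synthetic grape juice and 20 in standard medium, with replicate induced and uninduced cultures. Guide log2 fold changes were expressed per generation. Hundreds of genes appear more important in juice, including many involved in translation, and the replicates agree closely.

Align strain doublings between the media before shortlisting. Strong knockdowns can stop depleting, so division by 20 makes them look milder than division by 9, equally in every replicate. Alignment is called for if standard-medium fold changes, plotted against those in juice, depart from a straight line of slope 20/9.

Working in counts per million, let b be a guide's mean uninduced abundance in its medium, and drop sparse guides. For induced abundance x after m generations, doublings are n = m + log2((x + 0.5)/b). Pass a single guide-by-sample matrix of all induced cultures to limma's normalizeBetweenArrays(N, method="cyclicloess"). Turn the output, n*, into counts with b × 2^(n* − m), restore each original read total, and round.

Combine these with the untouched uninduced counts and test the interaction in DESeq2 using ~ condition * exposure. Exposure is an induction indicator if the corrected plot has slope near one, or generations of induction if near 20/9.

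Ribosomal hits should now be rare. This lightly tested correction can also hide real library-wide effects, so grow key strains separately.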